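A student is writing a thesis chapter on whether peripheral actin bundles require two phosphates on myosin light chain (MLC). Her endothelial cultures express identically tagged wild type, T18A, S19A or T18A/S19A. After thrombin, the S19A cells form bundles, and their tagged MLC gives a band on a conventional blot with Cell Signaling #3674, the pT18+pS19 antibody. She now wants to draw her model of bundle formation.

**1. Can her model treat the S19A protein as di-phosphorylated?**

No. Alanine cannot accept a phosphate, and on blots #3674 also binds S19A bearing pT18 alone. She should expect wild type and S19A to be positive, with T18A and T18A/S19A negative. Taking the label literally would credit two phosphates for something one may support.

**2. What should she do before drawing it?**

She should resolve the panel and a vector control on 10% gels with 30 μM Phos-tag and 60 μM MnCl2. After soaking them in transfer buffer for 30 minutes with 2 mM EDTA and 15 without, she should blot for total MLC and with #3674. S19A signal level with tagged wild type's middle band indicates one phosphate. If bundling fails only with the double mutant, that supports a model in which either phosphate suffices.

**3. Would blank #3674 staining of S19A cells overturn this?**

It would not. The antibody can seem strictly di-phospho-specific in microscopy and native lysates, so every mutant and assay needs its own validation. Evidence is limited to porcine aortic endothelium, making her own controls important.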